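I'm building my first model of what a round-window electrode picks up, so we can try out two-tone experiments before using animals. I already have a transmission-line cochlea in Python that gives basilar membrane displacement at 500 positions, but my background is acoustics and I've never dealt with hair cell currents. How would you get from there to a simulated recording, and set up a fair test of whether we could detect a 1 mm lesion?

Pass the displacement at each position through a saturating function to get outer hair cell current, then sum the currents, weighted by distance from the electrode. That gives you the cochlear microphonic, much like a line of phased sources heard from one end.

- Treat hair bundle displacement x as proportional to membrane displacement, and calculate channel open probability as P = 1/(1 + exp(-(x - x0)/s)). Start with s around 20 nm and choose x0 for a resting P of 0.4. At exactly 0.5, this stage generates no f2-f1.
- Make current proportional to P minus its resting value, a few times larger at the base than at the apex. You can ignore inner hair cells initially.
- Weight by exp(-distance/λ), starting with λ = 5 mm. This is uncertain, so also try 10 mm, with 1 and 2 mm as pessimistic cases.
- Sum the waveforms, preserving phase, scale to a few hundred microvolts at moderate sound levels, and add noise, ideally recorded from your rig.

Put both tones through the nonlinearity together, oversampling to avoid aliasing. If your mechanics are linear, you will miss suppression of cochlear amplification, so add saturating feedback before trusting level effects. As a check, a low-frequency tone's response should come mostly from the base, because rapid phase rotation cancels contributions near the travelling wave peak.

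For the lesion, zero the current over 1 mm, remove any active gain there, and rerun the mechanics. Try basal, middle and apical sites, plus 50% loss. At several probe frequencies, hold the probe at 30 to 50 dB SPL, sweep a stronger second tone, and measure the complex change at the probe frequency. Plot this residual against the second tone's frequency, since it comes mainly from cells saturated near that tone's place. Include second tones about an octave above the probe. Probe-driven currents there add nearly in phase, so the residual should clear the noise more easily than with closely spaced tones.

To keep the test fair, simulate a few hundred ears with varying electrode weighting, gain and calibration error. Set a threshold giving 5% false positives in healthy ears, then score fresh ears with lesion location hidden, comparing against single tones at equal recording time. Expect basal lesions to be easiest, especially with a pre-lesion baseline.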